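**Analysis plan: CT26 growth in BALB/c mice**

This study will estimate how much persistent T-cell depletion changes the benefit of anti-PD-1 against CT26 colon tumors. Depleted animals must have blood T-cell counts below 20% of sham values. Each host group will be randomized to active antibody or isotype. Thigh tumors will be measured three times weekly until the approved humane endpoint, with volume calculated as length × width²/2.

A quick comparison in small, responsive tumors could wrongly declare depletion harmless, because residual T cells may suffice. Tumors that resist treatment in both hosts would be equally misleading. These concerns come from limited MC38 evidence, with laboratories disagreeing about larger tumors, so we will check them in CT26.

**Choice of setting.** Both hosts will enter a monotherapy pilot spanning just-palpable to 100–200 mm³ tumors. A size that separates them will be carried forward.

**Contingency.** Failing that, we will pilot chemoradiotherapy, which can make resistant tumors respond to blockade in controls while severely depleted hosts gain nothing. At 100–150 mm³ (day 0), every arm will receive local irradiation at 12 Gy and intraperitoneal cisplatin at 4 mg/kg. Antibodies will follow on days 2, 5 and 8 at 10 mg/kg. We will proceed if treatment is tolerated, chemoradiotherapy only delays growth, and blockade clearly helps shams.

**Primary test.** In a fresh cohort, we will fit log volume with mouse-level random effects and test host × treatment × time. We will report all settings tried and restrict conclusions to the regimen used.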